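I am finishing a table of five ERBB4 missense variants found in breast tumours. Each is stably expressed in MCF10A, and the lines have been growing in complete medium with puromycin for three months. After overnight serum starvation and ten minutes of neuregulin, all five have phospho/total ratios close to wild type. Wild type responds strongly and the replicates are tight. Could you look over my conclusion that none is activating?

Those blots cannot support that conclusion. Even strongly transforming ERBB4 variants can match wild type after a short pulse, however clean the replicates. For now, enter "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested". The essential change is to measure phosphorylation under the sustained EGF withdrawal used to test growth.

1. Thaw early passages and recheck ERBB4 expression. Over three months in EGF, wild-type expression can fade despite puromycin.
2. Seed the five variants, wild type, empty vector and the known activating variant S303F in complete medium, leaving room for eight days of growth.
3. On the following day, day 0, wash and change to medium lacking EGF but retaining 10% serum and the other supplements.
4. From then on, maintain each line with and without 50 ng/mL neuregulin-1β, feeding everything on one schedule.
5. Harvest on day 8 and blot for phospho-ERBB4, total ERBB4 and a loading control. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence.
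6. Divide each phospho/total ratio by the wild-type ratio in the matching medium. Report total receptor as well, because deprivation can alter it.
7. In parallel, seed 2,000 cells per well in 96-well plates and use the same media. Normalise day 8/day 0 viability to wild type, which itself grows with neuregulin.

Look at S303F first, because negatives mean nothing unless it separates from wild type. Then call a variant activating if its phosphorylation is reproducibly higher, ideally with better growth. Take any remaining negatives into a second model, such as IL3-deprived Ba/F3 cells, since variants often score in only one system.

The eight-day schedule rests on limited evidence, and no fold-change threshold is established. Harvesting wild type and S303F on several days will show whether the timing suits your cells.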